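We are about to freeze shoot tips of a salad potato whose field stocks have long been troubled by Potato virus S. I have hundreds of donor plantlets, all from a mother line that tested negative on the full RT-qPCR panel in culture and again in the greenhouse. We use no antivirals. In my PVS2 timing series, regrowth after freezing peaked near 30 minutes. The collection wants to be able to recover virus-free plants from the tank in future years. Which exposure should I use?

The natural first choice is the time with the best regrowth, and here it is correct. Exposure needs pushing far past that peak, down to roughly 3–5% regrowth, only when freezing by itself has to rid infected tips of a persistent virus such as virus S. Your donors come from a line that has twice tested negative, so there are no infected cells to kill, and harsher treatment would only deplete your reserve. Use 30 minutes, bank the tips, and thaw a sample to confirm that the batch makes shoots.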